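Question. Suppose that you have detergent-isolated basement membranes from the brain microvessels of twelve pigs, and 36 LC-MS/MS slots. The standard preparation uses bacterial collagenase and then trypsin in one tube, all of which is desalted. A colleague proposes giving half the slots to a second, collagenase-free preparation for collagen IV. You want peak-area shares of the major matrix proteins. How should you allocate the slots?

Model answer. The second preparation presumes that a destructive step leaves nothing to detect. Destruction and detection can involve different parts of a specimen, however, so strong signals often persist. Pelleted cell vesicles briefly treated with detergent and then dyed can give cells almost undiminished fluorescent spots, for reasons still unknown.

Collagenase attacks the helix of collagen IV, whereas the search can probably rely on its resistant NC1 domains. The proposal may therefore sacrifice half the replication to recover a signal that was never lost.

In human retinal vessels, collagen IV stays among the leaders after both enzymes, at roughly 13–21% of matrix peak area with a tryptic search. For pig brain this is only a suspicion, so first run one animal's whole digest in triplicate, at 2 µg per injection. Look for complete dissolution, prominent collagen IV and α1 near twice α2. If all three hold, use the remaining 33 slots for triplicates of the other animals.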